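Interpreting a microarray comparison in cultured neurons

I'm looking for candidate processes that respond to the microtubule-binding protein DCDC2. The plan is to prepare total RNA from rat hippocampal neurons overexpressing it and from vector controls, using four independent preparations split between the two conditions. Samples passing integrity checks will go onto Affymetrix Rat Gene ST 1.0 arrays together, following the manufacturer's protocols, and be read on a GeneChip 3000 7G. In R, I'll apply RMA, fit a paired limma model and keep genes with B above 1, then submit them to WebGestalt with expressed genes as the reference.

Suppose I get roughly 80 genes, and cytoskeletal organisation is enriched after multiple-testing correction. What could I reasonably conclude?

One thing to consider is whether the enrichment could be built into the comparison. Neurons express many cytoskeletal genes, but your expressed-gene reference largely accounts for that. Dcdc2 itself may also enter the list simply because you overexpressed it. One gene in 80 matters only if the term rests on a handful of hits, so remove it and rerun the enrichment.

Overexpression could also cause general stress that the vector doesn't. To account for your result, that would have to alter cytoskeletal transcripts preferentially, and you would expect stress or cell-death genes to be prominent too. Without that pattern, a response to excess microtubule-binding protein is the simpler reading. Splitting each preparation and processing the arrays together makes culture or batch differences an unlikely explanation.

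You could reasonably conclude that DCDC2 overexpression changes a modest set of transcripts in these neurons, with cytoskeletal organisation overrepresented, making it a sound candidate process for follow-up. B above 1 corresponds to model-based odds of better than about 2.7 to 1, so confirm the genes driving the term by qPCR in fresh cultures. The result wouldn't show that DCDC2 regulates them directly or does so at its normal abundance.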